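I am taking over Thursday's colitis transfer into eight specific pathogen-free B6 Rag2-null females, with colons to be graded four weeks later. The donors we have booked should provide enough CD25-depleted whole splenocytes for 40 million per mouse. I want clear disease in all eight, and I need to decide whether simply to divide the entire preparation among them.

Using it all would cost me the disease. Forty million prevents colitis, while 20 million of the very same mix makes it severe. Protection takes a large conventional CD4 pool plus B cells plus the CD25−Foxp3+ cells that survive depletion, and the full preparation would supply all three. To raise the T cell number, I would first have to strip out B cells.

The smaller dose is usually fatal in four to five weeks, so I will arrange close checks and humane endpoints. Each mouse gets 20 million by tail vein.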